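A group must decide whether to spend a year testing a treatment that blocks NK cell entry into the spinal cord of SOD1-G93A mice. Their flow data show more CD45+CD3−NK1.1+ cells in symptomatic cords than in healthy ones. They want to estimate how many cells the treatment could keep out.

Every lineage carrying NK1.1 contributes its size times its positive fraction. Among CD45+CD3− cells, therefore:

Gate count = Σ(compartment count × NK1.1+ fraction).

In these cords, microglia and CD45-high F4/80+ cells can contribute, and microglial upregulation of Klrb1c, encoding NK1.1, suggests real expression. The sum can thus rise without any additional innate lymphoid cells.

To isolate the NK term, restain, exclude CX3CR1+ and F4/80+ myeloid cells, and require NKp46 and CD49b. Only that term's disease-minus-control difference estimates the treatment's target. Findings vary between laboratories, so measure it before committing.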